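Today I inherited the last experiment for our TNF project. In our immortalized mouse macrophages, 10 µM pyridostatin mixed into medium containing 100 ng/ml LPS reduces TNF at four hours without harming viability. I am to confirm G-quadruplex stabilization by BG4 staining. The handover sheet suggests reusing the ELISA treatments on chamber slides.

Reusing those treatments could give me a false negative, since LPS delivered with or before pyridostatin can remove the extra BG4 signal even when cytokines fall. My key chambers will therefore get 10 µM drug or vehicle for four hours, with no LPS. I'll quantify each nucleus and take the treated-to-vehicle ratio of means in three independent runs. Ratios reliably above one will support stabilization, without proving that it lowers TNF. The interference may not hold in every line, so spare chambers will get the ELISA treatments as a check.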